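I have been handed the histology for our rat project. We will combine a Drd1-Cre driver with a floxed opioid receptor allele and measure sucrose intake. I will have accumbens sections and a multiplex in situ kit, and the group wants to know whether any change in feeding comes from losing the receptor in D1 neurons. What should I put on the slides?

I should score the receptor mRNA in both D1 and D2 neurons, blind, against Cre-negative and germline-null tissue. That means three rats per genotype, stained together for the deleted exons, Drd1 and Drd2. I need to ask about null tissue now, because it shows what background looks like with our probe.

Checking D1 cells alone would leave selectivity resting on the driver's name. In adult male mice, deleting floxed Sulf1 with one GENSAT Drd1-Cre line leaves most shell D2 neurons below the signal threshold too. Its cause is unsettled, and it may not carry over to rats or this receptor, but it gives me a specific thing to check.

I will set the threshold from the two reference groups and improve the staining if they overlap. I will also keep the dot counts, since a cell can lose much of its message and still pass a one-dot rule.

If D1 cells resemble nulls and D2 cells resemble controls, I will call the knockout selective where I sampled. If both drop, I will tell the group to withhold the D1-only interpretation.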